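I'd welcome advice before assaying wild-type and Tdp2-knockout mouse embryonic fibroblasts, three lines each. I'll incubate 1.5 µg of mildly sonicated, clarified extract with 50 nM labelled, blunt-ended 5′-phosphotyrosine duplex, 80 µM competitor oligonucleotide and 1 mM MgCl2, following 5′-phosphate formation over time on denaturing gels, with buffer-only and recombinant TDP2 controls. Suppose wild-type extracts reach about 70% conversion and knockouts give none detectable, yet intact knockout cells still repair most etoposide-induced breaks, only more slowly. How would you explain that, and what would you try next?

I'd first separate what the two measurements ask. The gel reports direct hydrolysis of a 5′-phosphotyrosine bond, whereas a cell can also repair the break by cutting away the DNA carrying the adduct.

Could I be missing a backup hydrolase? It might be lost with chromatin during clarification or work poorly in this buffer. Still, 70% conversion in wild type shows that the preparation preserves this chemistry, so a substantial backup would need quite different requirements. I can't exclude that, but I don't need it to explain the result. Nucleases are much easier to miss: the 1,600-fold competitor excess suppresses them, and a short tyrosyl duplex is a poor mimic of a protein-blocked chromosome end.

My reading is therefore that TDP2 supplies the detectable 5′-tyrosyl phosphodiesterase activity and the fast repair route, while knockouts rely on slower nucleolytic removal, probably through MRE11 and CtIP, followed by end joining or homologous recombination. Next I'd inhibit or deplete MRE11, or deplete CtIP, in both genotypes and follow γH2AX loss after etoposide washout, separating G1 from G2 cells. I'd expect a disproportionate defect in the knockouts. I'd also check that wild-type TDP2, but not a catalytically dead version, restores extract activity and repair speed.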